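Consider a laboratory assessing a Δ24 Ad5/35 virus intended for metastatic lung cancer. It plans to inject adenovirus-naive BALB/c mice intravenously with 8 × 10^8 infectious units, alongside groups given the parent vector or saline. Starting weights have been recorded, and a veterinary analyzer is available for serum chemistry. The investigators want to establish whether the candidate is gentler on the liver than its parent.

Most people would bleed once, on day two, which can make a toxic vector appear harmless. Instead, measure ALT, AST and LDH against saline controls at both about 12 hours and 48–72 hours. The first sample catches the transient rise that tracks capsid-associated death of Kupffer cells, the liver's macrophages. The second detects potentially severe injury linked to viral gene expression. Neither suffices alone. Some Δ24 vectors produce only the early rise in BALB/c mice, but laboratories' findings differ, so confirm the time course for your vector, dose and strain.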